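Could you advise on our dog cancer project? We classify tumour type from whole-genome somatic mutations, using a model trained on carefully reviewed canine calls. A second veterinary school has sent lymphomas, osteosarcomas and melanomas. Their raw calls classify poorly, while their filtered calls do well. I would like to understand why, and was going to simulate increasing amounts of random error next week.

Search first for one dominant false substitution. A context-specific artefact can cause most of such a collapse, and random errors would miss its consistent bias. Compare failed, passing and training trinucleotide spectra for each cancer, find classes inflated in all three, and inspect them for single-base repeats. Remove each suspect's failed calls alone, rescore, and divide the gain by the full filtering gain. Recovery could approach four-fifths, but that is unestablished in dogs, so confirm it in held-out animals against equally large removals from other classes. Keep complete filtering for diagnoses.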